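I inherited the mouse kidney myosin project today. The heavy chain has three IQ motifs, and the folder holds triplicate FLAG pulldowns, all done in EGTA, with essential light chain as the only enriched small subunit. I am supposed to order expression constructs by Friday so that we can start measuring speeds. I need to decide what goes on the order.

These lists arise from rinsing beads until mainly the slowest-leaving partners remain. Calmodulin could be absent here yet occupy two of my three sites during movement in EGTA. I'll therefore order it too.

I'll repeat the pulldown with 1 mM calcium alongside 1 mM EGTA, including IQ-less controls. Regardless of the outcome, I'll measure EGTA gliding across 0–10 µM calmodulin, an essential-chain series, and mixtures. Surplus essential chain might crowd calmodulin out. If calmodulin rescues speed and mixtures run slower, I'll only coexpress the essential chain and saturate my buffers with calmodulin.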